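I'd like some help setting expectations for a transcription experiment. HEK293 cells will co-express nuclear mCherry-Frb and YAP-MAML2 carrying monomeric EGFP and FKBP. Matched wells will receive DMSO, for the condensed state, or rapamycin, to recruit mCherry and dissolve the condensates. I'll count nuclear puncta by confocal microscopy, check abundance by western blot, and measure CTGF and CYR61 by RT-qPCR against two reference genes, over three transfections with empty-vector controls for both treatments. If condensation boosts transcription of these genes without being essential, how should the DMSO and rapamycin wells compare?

If condensation enhances transcription without being required, dispersed YAP-MAML2 should still bind TEAD and activate its targets. Dissolving the puncta should therefore remove only part of the induction.

The treated wells also differ in mTORC1 activity, since rapamycin inhibits it. This could shift CTGF, CYR61 or the reference genes, but the empty-vector pair measures such shifts. Cancellation is imperfect if the drug affects fusion-driven transcription differently from basal transcription. The most obvious route, reduced synthesis of the fusion, is covered by the western blot. To mimic the result, a remaining effect would have to cut induced expression substantially while sparing both basal expression and protein abundance, which is possible but less likely. Stable raw reference Ct values at equal RNA input would support the normalisation.

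Recruited mCherry also adds bulk, which could hinder the fusion independently of dissolution. However, the protein already functions with EGFP and FKBP attached, and recruitment occurs at that tag, so major obstruction is not the leading expectation.

DMSO wells should show many nuclear puncta and the highest CTGF and CYR61 levels. Rapamycin wells should show mostly diffuse nuclear fluorescence, similar fusion abundance and lower levels of both transcripts, still clearly above their own empty-vector control. As an illustration only, sixfold induction might fall to threefold. Each treatment should be expressed relative to its matching empty-vector wells, with several hours allowed for existing mRNA to decay so that the remaining signal reflects continuing transcription.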